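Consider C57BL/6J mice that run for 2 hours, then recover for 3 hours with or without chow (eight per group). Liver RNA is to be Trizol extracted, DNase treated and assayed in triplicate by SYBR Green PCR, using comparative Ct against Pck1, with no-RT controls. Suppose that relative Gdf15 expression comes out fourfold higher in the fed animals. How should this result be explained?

The comparative Ct method measures a target relative to a reference transcript. A fourfold increase means that the Ct gap between Gdf15 and the reference has shifted by about two cycles, and either gene could have moved. Assigning the change to Gdf15 requires the reference to be stable across the groups.

Could exercise or food withdrawal shift this reference? Pck1 encodes cytosolic phosphoenolpyruvate carboxykinase, a gluconeogenic enzyme and one of the most feeding-sensitive genes in liver. Glucagon and glucocorticoids induce it during exercise and fasting, while insulin rapidly suppresses its transcription after a meal. Its mRNA is short-lived, so three hours is enough for a severalfold fall in the fed mice while it stays high in those without chow. Both groups ran, but only one ate, so this effect does not cancel.

If Pck1 fell to a quarter and Gdf15 stayed constant, the result would be exactly the fourfold rise observed. A larger fall in Pck1 could even conceal a decrease in Gdf15. Triplicates, DNase treatment and no-RT controls cannot correct this.

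The most likely explanation is therefore that feeding suppressed Pck1, and the result does not establish Gdf15 induction. Inspect the raw Ct values at equal RNA input, expecting Pck1 to appear later in fed animals. Then reassay the cDNA against two or three references, such as Ppib, Tbp and Rplp0, after confirming their stability in these samples.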